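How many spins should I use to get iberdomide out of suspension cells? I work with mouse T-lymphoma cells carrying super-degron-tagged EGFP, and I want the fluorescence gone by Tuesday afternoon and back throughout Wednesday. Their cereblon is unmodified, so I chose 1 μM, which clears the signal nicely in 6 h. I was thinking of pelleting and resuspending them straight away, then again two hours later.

Best answer: Change your dose first. After 0.1–1 μM, EGFP rebounds at 3 h but drops again by 6 h, even with that second wash. Use 10 nM for 6 h, which works almost as fast with unmodified mouse cereblon, then rinse and resuspend in fresh medium. Compare with equally washed vehicle cells at 0, 3, 6 and 24 h. You should regain around 70% within 3 h and still have it on Wednesday. Don't skip the 6 h sample, and if it dips, go lower in dose before adding spins.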